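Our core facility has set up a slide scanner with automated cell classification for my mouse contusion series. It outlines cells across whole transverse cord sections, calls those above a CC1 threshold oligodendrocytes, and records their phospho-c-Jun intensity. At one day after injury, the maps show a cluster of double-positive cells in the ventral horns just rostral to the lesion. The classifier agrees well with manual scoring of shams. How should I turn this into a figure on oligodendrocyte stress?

Change the classification rule before making the figure. A day after contusion, neurons in nearby grey matter can acquire CC1 signal, and your software would file them as oligodendrocytes along with any phospho-c-Jun they contain. Agreement on shams cannot reveal this, because the labelling appears only after injury. A clean IgG control cannot exclude it either.

1. Draw separate grey and white matter masks, and compare sections at matched distances from the epicenter.
2. Scan sections stained together for CC1, phospho-c-Jun, NeuN and SOX10. In injured and sham grey matter, measure the share of CC1-positive objects that are NeuN-positive. This estimates the neuronal fraction, f. Confirm that the outlines enclose single cells.
3. Review the objects by eye. Large bodies with large, pale nuclei suggest neurons even when NeuN is faint, as it can be after injury.
4. Most importantly, make the oligodendrocyte class require nuclear SOX10 as well as CC1. Export phospho-c-Jun positivity per mouse for this class and for neurons separately.
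5. Rebuild the maps and see whether the cluster persists among confirmed oligodendrocytes. The white matter mask gives a more dependable CC1 readout, but cannot tell you what the ventral horn cells are.

Your current output equals f × N + (1 − f) × O, where N is the positive rate in CC1-labelled neurons and O is the rate in real oligodendrocytes. If N exceeds O, an increase in f creates a hotspot without any oligodendrocyte response.

The evidence for this labelling is limited and qualitative, and these checks are reasoned precautions, so take f from your own slides. Oligodendrocytes may still prove to respond. If you cannot restain, caption the cluster as grey matter cells of unresolved identity that may be neurons, and reserve the oligodendrocyte label for white matter.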